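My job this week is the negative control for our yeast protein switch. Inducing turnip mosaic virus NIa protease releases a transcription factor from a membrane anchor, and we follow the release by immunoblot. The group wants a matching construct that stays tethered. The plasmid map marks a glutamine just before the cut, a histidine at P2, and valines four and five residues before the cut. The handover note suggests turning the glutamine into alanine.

I should read the proposed mutant in neighboring registers first, looking for valine at P4 and a small P1′. One residue upstream, both appear: the old P5 valine and the alanine I would introduce. The protease could therefore cut after the histidine and still release my factor.

I will put alanine at P2 as well as P1, then rescan two residues each way. That explanation is inferred from a single protein in leaves, so I will compare both mutants with wild type in yeast, using active and inactive protease, and keep one that gives no fragments.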